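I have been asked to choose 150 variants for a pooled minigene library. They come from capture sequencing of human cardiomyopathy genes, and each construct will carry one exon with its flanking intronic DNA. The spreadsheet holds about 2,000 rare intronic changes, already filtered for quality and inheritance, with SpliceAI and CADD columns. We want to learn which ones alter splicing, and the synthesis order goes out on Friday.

My instinct is to take the highest scores, but a broken branchpoint can score modestly or even zero in SpliceAI. Relaxing the threshold won't rescue a zero, and the library can only test what I order. I need two extra lists, chosen by position.

For the first, I'll run all 2,000 through BPHunter, using both experimental and predicted sites. I'll keep substitutions and deletions touching a branchpoint or the two bases upstream, in transcript orientation, that score at least 3 out of 10. Whole-motif losses and hits at the branchpoint or −2 go first, especially where the intron has no other branchpoint. Poor conservation won't count against anything.

For the second, I'll collect changes creating an acceptor dinucleotide between the branchpoint and the natural acceptor, however weak the new site looks.

Both lists get guaranteed constructs beside the SpliceAI picks, in numbers guided by segregation and phenotype. I mustn't sort the combined sheet by SpliceAI afterward.

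I don't know how much this will gain, and many constructs will splice normally. Before ordering, I'll check that published variants of both kinds survive my selection.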